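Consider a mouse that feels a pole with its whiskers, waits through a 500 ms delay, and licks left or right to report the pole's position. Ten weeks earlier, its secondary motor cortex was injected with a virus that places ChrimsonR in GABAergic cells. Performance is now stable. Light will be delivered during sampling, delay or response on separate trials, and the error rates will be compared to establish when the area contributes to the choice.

Assigning errors to an epoch requires that the cortex resume firing promptly when that epoch ends. Spacing pulses by channel and synaptic time constants can give a rate about four times too high, because the circuit may recover much more slowly than its components. Inhibition begun during sampling then extends into the delay, and a memory deficit looks sensory.

Start instead with one 2 ms pulse every 100 ms (635 nm, 2 mW at the cable tip). Support for this setting is slim, so verify it in awake mice with equal expression time:

1. Position an optrode with its fiber 200–300 µm above the electrode tip.
2. Deliver 500 ms trains at 5, 10, 20 and 40 Hz, about 20 times each, recording for 4 s beforehand and several seconds afterward.
3. Score each inhibited unit as one minus its ratio of train firing to baseline firing, and time its recovery.
4. Keep the lowest frequency that scores near one and releases the cortex early in the next epoch.

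Interleave intertrial illumination during behavior, remembering that unchanged choices on those trials cannot exclude spillover between neighboring epochs.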